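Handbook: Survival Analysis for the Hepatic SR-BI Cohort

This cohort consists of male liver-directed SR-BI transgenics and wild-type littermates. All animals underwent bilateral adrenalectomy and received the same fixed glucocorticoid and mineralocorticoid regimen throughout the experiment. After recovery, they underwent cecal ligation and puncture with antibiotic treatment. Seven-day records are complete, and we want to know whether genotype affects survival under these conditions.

1. Check the source of the animals' steroids. In intact mice, hepatic SR-BI overexpression can drain adrenal lipid and limit septic corticosterone, which calls for steroid and vehicle arms in each genotype. These mice have no adrenals and receive identical replacement, so unequal reserve cannot explain a difference.
2. Keep the two existing groups, because there is no adrenal contribution for extra arms to uncover.
3. Plot Kaplan–Meier curves and run the usual log-rank test, censoring survivors at day seven because observation ends there. Report the genotype effect under this regimen.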